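A competition pull-down is meant to reveal inhibitors, by showing which compounds keep one protein from joining another on beads. Some light-switchable molecular tweezers, however, stick to the Sepharose beads themselves, and can seem inactive although they inhibit in solution.

Nitrocellulose has a similarly simple job, retaining RNA crosslinked to protein while free RNA passes. Some membranes keep free RNA too, by an unknown mechanism, and exaggerate the bound signal. Each support has joined in the experiment.

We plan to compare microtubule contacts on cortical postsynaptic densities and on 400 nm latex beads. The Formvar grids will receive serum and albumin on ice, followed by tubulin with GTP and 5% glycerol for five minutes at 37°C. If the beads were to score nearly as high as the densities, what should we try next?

Both specimens rest on one material, and a material that binds the probe can blur any contrast between them. Like the Sepharose or the membrane, the film may be collecting what should stay free. Microtubules would then lie against both kinds of particle, and we might dismiss a real association.

Those other assays may call for a different format or product, but here the first thing to change is the blocking. Cold-blocked Formvar can still bind microtubules when warm. Follow the cold steps with 10% goat serum plus protease inhibitors for 15 minutes at 37°C, before adding tubulin. Extend this block if particle-free grids are not nearly bare, and then repeat the comparison.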